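Ten nanograms of peptides are easily lost during clean-up for mass spectrometry. The detergent SDS limits losses in larger samples, but concentrations that are harmless there sharply reduce the peptides identified at this scale, apparently because some detergent survives the washes.

DNA purified from a sheep's nasal swab can also defeat its own analysis. Something in it, possibly the mass of background DNA, inhibits PCR, so a bacterium missed in neat extract may appear after dilution. Both samples have been cleaned, and both still seem to contain something that suppresses detection.

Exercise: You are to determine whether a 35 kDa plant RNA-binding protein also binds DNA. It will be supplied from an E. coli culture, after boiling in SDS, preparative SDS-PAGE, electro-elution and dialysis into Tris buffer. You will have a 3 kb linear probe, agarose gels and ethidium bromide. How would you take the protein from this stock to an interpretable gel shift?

Solution: Begin by asking what this clean-up could leave behind. An RNA-binding protein made in bacteria has been surrounded by their RNA, which corresponds to the lingering detergent or the swab's inhibitor. That RNA can persist through boiling, electrophoresis and elution, and mask DNA binding, probably by occupying the required surface. Used directly, a real binder might look inactive. Diluting, as with the swabs, would leave just as much RNA per protein molecule.

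Instead, split the stock. Mock-incubate half, and give the rest RNases A and T1, starting at 0.5 and 20 units per 500 ng, for 30 minutes at 37°C. Titrate 0.1–0.8 µg of each against 10–15 ng of probe. Include probe with RNase alone, because RNase A can bind DNA, and both portions without probe, because co-purified DNA can imitate a shift.

Before accepting weak binding, establish that the treated protein is soluble, and check RNA removal by gel and A260/280. If RNA persists or protein precipitates, try anion exchange or on-column urea washes with refolding.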